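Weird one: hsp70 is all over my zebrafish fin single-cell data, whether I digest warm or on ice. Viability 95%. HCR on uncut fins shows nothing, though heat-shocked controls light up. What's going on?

My best bet is that both digests induce hsp70. Ice slows transcription, but zebrafish cells can still switch on heat shock genes, so cold isn't an unstressed baseline. Your HCR argues against resting expression, and stressed cells can be perfectly viable. Also look before and after digestion: fins waiting while you pool them, a hot dissection lamp, or an uncooled sorter or centrifuge. Cut straight into ice-cold buffer, keep digestion short and load promptly.

Ambient RNA could also be spreading signal from a few stressed cells. If hsp70 is prominent in empty droplets and uniformly low across most clusters, try SoupX or CellBender. If you sequenced regenerating fins, it could be real injury biology, so repeat the HCR at the matching stage. And if your line carries an hsp70l promoter transgene, check whether reads pile up only in the shared 5′ UTR, and add the construct to your reference.

The quickest test is hsp70l qPCR, with fosab alongside, on fins lysed immediately, after collection, after each digest and at the point of loading. Use about three replicates and fix the step where it jumps. If it's already high at the start, check fish handling temperatures and that your probes match the paralogue you're counting.

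Should it persist, add actinomycin D from collection onwards, or use nuclei from snap-frozen fins. Alternatively, label new RNA with 10 mM 4-thiouridine during a 30 minute digest (scSLAM-seq), then exclude labelled molecules. Include an unlabelled digest for background and labelled intact fins to distinguish induction from normal turnover.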